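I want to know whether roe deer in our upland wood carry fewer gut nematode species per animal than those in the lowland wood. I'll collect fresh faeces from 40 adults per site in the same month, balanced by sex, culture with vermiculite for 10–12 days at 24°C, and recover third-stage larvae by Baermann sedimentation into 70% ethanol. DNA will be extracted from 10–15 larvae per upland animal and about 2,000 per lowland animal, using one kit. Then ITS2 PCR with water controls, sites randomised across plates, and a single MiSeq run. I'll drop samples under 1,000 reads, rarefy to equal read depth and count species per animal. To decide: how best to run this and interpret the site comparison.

The comparison requires a species to have a similar chance of detection in either wood. Season, sex balance, culture conditions, extraction kit and sequencing run are matched, so biases from these should largely cancel. The number of larvae examined is not matched, and it differs more than a hundredfold in exactly the direction of the hypothesis.

A species making up a fraction p of the larvae appears in a sample of n with probability 1 − (1 − p)^n. With 12 larvae, a species at 10% is included about 72% of the time, one at 5% about 46%, and one at 1% about 11%. With 2,000 larvae, all three are virtually certain to be included. Gut nematode communities usually have a few dominant species and several scarce ones, so the effect is large. An animal carrying eight species at 60, 20, 10, 5, 2, 1, 1 and 1% would show roughly four under the upland protocol and all eight under the lowland one.

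Rarefying reads does not cancel this error. A thousand reads from 12 larvae repeatedly sample the same 12 individuals, whereas a thousand reads from 2,000 larvae still readily detect a species at 1%. The read threshold and water controls cannot restore species that never entered the tube.

As planned, the upland deer will very probably appear to carry fewer species even if the woods are identical, so that result would be uninterpretable. The remedy is to extract the same counted number of larvae from every animal, ideally several hundred, culturing more upland faeces if necessary. If 10–15 is all that can be obtained, equally small random aliquots should be taken from the lowland samples before extraction, and the result reported as species per 12 or so larvae, which mainly reflects common species. Larval yield per gram should be recorded separately, since low output does not itself demonstrate fewer species.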